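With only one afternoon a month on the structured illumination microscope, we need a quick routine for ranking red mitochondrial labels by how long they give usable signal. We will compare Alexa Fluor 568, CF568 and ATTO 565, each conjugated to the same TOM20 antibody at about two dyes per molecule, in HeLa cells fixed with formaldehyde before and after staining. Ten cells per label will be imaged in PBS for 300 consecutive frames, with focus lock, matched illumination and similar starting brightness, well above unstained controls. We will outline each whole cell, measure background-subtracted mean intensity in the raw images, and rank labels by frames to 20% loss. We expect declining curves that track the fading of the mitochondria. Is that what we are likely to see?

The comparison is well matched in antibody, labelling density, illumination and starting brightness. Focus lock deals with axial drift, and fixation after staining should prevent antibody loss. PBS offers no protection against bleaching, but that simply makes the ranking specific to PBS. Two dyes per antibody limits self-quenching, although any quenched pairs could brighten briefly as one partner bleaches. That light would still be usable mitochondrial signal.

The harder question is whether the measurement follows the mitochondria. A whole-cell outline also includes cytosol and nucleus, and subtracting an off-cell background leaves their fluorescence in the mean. However, the staining is well above the unstained controls, so that contribution is minor. If it made up 5% of the initial mean and stayed constant, the curve would cross its threshold when the dye had lost about 21% instead of 20%. Similar starting brightness makes that slight delay comparable across labels, and it would not disturb a meaningful difference between them.

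For the two signals to part company seriously, fluorescence would have to build up elsewhere in the cell as the mitochondria lost it. The preparation removes the obvious route. Each dye is covalently bound to an antibody, and the second fixation locks that antibody in place. Fixed mitochondria also cannot swell or move out of the outline. The same molecules are therefore measured in the same positions throughout. If mitochondria occupy a fifth of the area, their contribution to the mean is a fifth of their intensity in every frame, and the percentage decline is preserved.

The likely result is a set of falling curves that reflect mitochondrial fading, though they need not be single exponentials. The whole-cell routine can go ahead unchanged, with frames to 20% loss giving a valid ranking of these conjugates in PBS.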